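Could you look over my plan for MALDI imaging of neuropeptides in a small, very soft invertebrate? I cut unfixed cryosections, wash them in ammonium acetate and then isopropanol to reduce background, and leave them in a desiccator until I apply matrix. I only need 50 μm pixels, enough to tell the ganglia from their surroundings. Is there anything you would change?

I would replace the desiccator with a critical point dryer. Evaporating liquid pulls on soft tissue and can open cracks that matter even at 50 μm. Nitrogen carries the same risk, whereas supercritical CO₂ leaves without forming a meniscus.

Load the sections directly from your last wash, covered in isopropanol. Displace all of it with liquid CO₂, spend 4 min above 1200 psi and 31 °C, and release the pressure gradually with the chamber warm.

Evidence is limited to planarians, so first compare both methods on neighboring sections for damage, peptide signal and spreading.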